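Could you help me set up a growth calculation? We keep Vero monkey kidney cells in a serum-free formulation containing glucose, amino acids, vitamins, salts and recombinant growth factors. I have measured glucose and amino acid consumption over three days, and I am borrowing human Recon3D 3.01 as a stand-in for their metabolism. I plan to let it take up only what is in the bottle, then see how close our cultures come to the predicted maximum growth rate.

Patch the model's acyl metabolism before calculating growth. In the cytosol, add stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, followed by Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. Biomass phospholipids need these three placeholders, which this release cannot synthesise. With sinks and demands closed, your formulation would give zero growth, while the default triglyceride sink would feed the model fat your cells never receive. Keep them closed, confirm that every donor can be made (avoid linoleate), and check that nothing yields ATP or carbon without uptake.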